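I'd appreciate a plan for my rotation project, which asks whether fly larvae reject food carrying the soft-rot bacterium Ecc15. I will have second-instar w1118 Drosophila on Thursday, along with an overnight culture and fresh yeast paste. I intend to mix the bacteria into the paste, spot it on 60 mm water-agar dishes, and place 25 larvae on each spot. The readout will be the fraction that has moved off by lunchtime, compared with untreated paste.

Most people would choose water agar as a neutral floor, but it gives a false negative in this experiment. Your larvae will sit on Ecc15 yeast there, although they rapidly leave an identical mixture on LB or apple agar. The likeliest explanation is that stationary-phase cells need feeding before they produce anything aversive.

1. Pour LB agar dishes, and keep some water-agar ones for comparison.
2. Pellet the live culture and resuspend it in PBS to OD600 200. Add 100 µL to 0.5 g of yeast, giving a nominal OD600 of 40.
3. Spot 100 µL of contaminated or clean paste per dish, on both agars.
4. Wait 30 minutes at room temperature. This timing works, though its necessity is unproven.
5. Add larvae and count for 2.5 hours.

On LB, expect departures within minutes and upwards of 80% gone by the end, with clean patches still occupied. If larvae stay everywhere, recheck the dose and that the cells are alive. If they leave only the contaminated patches on LB, use LB for the rest of your project.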